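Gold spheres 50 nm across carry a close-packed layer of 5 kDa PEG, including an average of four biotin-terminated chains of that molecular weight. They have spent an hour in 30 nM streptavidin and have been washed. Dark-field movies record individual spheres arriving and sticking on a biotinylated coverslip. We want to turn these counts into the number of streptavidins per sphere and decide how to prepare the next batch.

Prepare the next batch with 3 kDa background PEG around the 5 kDa tethers, and read its loading from capture rates. The reasons follow from the events that produce a count.

First, a biotin must acquire a protein. With protein in excess at concentration C, occupancy f obeys df/dt = kC(1 − f), so f = 1 − exp(−kCt). The protein-to-particle ratio does not appear. In solution, k is about 10⁷ M⁻¹s⁻¹, but a small end group among equally long chains is probably buried, and k can be only 10²–10³ M⁻¹s⁻¹. Here kCt would be about 0.01–0.1. Shortening the background raises k. If the lengths must match, C needs to be micromolar.

Second, proteins are distributed randomly among spheres. If saturation gives N proteins, at most four here, the mean is m = Nf and the Poisson empty fraction is exp(−m). Even the favourable estimate gives m near 0.4, leaving about two thirds empty.

Third, a loaded sphere must stick. If capture is proportional to protein count, dividing by the rate of a saturated reference cancels the unknown constant, giving m = N × (rate/reference rate).

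These relations set the procedure.

1. Add particles slowly to stirred streptavidin at 30, 300 and 3,000 nM, and incubate for an hour.
2. Take a preparation with protruding biotin as the reference, confirming that more protein no longer raises its rate.
3. Wash all samples, including the original batch, and match their particle concentrations.
4. Measure initial capture rates and subtract a blocked control. Stay well below the transport limit, where diffusion would conceal differences.
5. Calculate m and exp(−m). A rate below 1/N of the reference implies empty spheres, which should pass without sticking.
6. Extend the incubation to distinguish slow binding from permanent burial.

Linearity is an assumption, and the range for k is inferred from one particle size and protein, so rely on your own titration.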